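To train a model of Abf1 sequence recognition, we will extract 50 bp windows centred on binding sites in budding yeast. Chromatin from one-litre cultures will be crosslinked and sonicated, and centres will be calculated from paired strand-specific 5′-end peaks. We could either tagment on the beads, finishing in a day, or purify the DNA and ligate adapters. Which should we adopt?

These windows depend on fragment ends lying on predictable sides of a point. Recutting fragments after capture destroys that arrangement if the detached portions are also read.

Tn5 probably retains such portions by holding its products together. Reverse ends then appear left of Abf1 and forward ends right of it, so some windows could miss the site and teach the model irrelevant sequence. The enzyme's own sequence preference would also influence where ends fall.

Adopt ligation. Although tagmentation seems to cut closer to the protein, in yeast it mixes strands, favours longer inserts and worsens resolution. Shear short, elute, reverse crosslinks and purify, then end-repair, A-tail and ligate. Centre each window at the average of the forward and reverse modes, and check summit-to-motif distances at known sites before committing to 50 bp.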